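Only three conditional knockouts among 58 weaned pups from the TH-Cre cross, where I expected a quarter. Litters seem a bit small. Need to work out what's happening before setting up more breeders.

My best bet is that the knockouts are dying before weaning. I expected 14 or 15, so three is far beyond chance, and losing most of that class would shrink litters by about a fifth. TH-Cre deletes in sympathetic neurons and adrenal medulla as well as brain, and catecholamine deficiency can kill from midgestation, so embryonic loss is plausible.

First I should re-genotype the parents. A quarter is right for Cre-positive flox/+ crossed with flox/flox, but if the partner is flox/+, I should expect an eighth, and three is borderline compatible with chance. Then I'll tabulate every genotype. If only knockouts are missing, that supports lethality. If Cre-negative flox/+ pups are equally scarce, Cre may be linked to my gene, and I'd need a recombinant breeder or another driver.

TH-Cre can also recombine in the germline, making a deleted allele invisible to my usual PCR and causing miscalls. I'll rerun the stored DNA with a deletion-specific reaction. A deleted band in Cre-negative pups would confirm it, in which case I should try passing Cre through the other sex.

To time the loss, I'll use the existing breeders, count pups at birth and daily afterwards, and genotype any carcasses. If knockouts are born at a quarter and then fade, I'll check milk spots and weights, and discuss smaller litters, softened food, later weaning and humane endpoints with the vet. If they're already missing at birth, I need timed matings, starting around E12.5 and E18.5, with about 30 embryos per stage and resorptions counted.

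The three survivors need their deletion checked in adrenal or sympathetic tissue when collected, since they may have escaped full recombination and could understate the phenotype.

I'll hold off expanding until the PCRs are back. If the loss is developmental and I need adults, tamoxifen-inducible TH-CreER or local AAV-Cre is a better investment than breeding about twenty pups per knockout.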